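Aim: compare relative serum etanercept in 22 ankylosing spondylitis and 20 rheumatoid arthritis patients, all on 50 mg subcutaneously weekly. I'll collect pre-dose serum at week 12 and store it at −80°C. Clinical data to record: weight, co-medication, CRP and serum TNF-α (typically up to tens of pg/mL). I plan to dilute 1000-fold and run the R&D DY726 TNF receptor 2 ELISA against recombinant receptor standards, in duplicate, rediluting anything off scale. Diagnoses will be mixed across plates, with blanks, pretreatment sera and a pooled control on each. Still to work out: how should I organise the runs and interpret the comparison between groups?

Etanercept carries the extracellular portion of TNF receptor 2, so this ELISA should detect it. Troughs on 50 mg weekly are roughly 1 to 3 µg/mL, or about 7 to 20 nM.

Bound TNF-α could conceivably mask an antibody epitope, but it would need to occupy an appreciable fraction of the drug. At 50 pg/mL, TNF trimer is about 1 pM, roughly ten thousand times less abundant. Even a hundredfold accumulation of drug-bound TNF would occupy only around 1%. Endogenous soluble receptor, at a few ng/mL, is similarly negligible, as the pretreatment sera should confirm.

The Fc-fused dimer may also respond differently from the receptor standard. That affects absolute concentrations, but the factor is shared by both groups and cancels in a ratio when dilutions are parallel.

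The plan is sound for a relative comparison. A 1000-fold dilution leaves roughly 1 to 3 ng/mL of drug, so many samples may need the planned redilution. Running the pool first at 1000-, 4000- and 16,000-fold will establish a working dilution and check parallelism. Each plate should then carry both diagnoses, its own curve, blanks and the pool, with each patient's pretreatment and week 12 sera together. Report dilution-corrected receptor equivalents, and compare log values to obtain a geometric mean ratio with its confidence interval, before and after adjustment for weight. Co-medication and CRP are useful secondary covariates. A difference can be read as a difference in trough etanercept exposure, although it does not establish that diagnosis itself is the cause.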